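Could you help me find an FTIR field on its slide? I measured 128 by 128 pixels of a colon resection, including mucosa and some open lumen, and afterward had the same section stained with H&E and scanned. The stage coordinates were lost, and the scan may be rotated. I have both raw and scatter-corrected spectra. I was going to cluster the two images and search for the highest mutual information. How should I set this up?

Change the score before you search. Mutual information (MI) rewards any consistent pairing, including mucosa on glass, so it can drag your field toward the section's margins. A separate background class does not stop this. Restricted mutual information adds a soft cost for tissue–background pairings without dictating which tissue clusters correspond.

1. Find infrared background by thresholding integrated absorbance in your raw files, because the corrected ones disguise empty pixels. For H&E, subtract the glass color in optical density space and select near-white pixels. Give both backgrounds label 0.

2. At a common pixel size, divide the foreground by k-means into eight infrared and ten H&E clusters.

3. For every placement, calculate MI including label 0, the fraction b that is background in both, and the fraction m that is background in only one.

4. Maximize MI + m·log₂(1−α) + b·log₂(1 + αm/b), with MI in bits and α = 0.25. The final term is zero if b = 0.

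5. Search positions and angles coarsely, repeatedly halving the spacing around high scorers.

Accept the match if crypts align, m is low, and other α values and cluster counts give the same place.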